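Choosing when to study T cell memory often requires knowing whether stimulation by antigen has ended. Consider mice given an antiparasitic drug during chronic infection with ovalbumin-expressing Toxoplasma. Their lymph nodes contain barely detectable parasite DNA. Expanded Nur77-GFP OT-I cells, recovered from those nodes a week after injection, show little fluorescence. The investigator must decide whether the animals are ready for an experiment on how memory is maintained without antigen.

Neither observation establishes that antigen has gone. Antigen may outlast detectable DNA, and even nodes remote from the brain can contain many stimulated cells. Moreover, day-seven GFP in expanded cells may match an antigen-free control while extensively divided cells are several times more frequent. This behaviour has been characterised only narrowly, so the reporter needs validation in each system.

The decision should rest on proliferation. Congenically marked cells are labelled with CellTrace Violet just before transfer into the treated mice and into identically treated, time-matched mice carrying the parental strain. Untreated mice with the ovalbumin strain provide a positive control. Seven days later, donors are gated by their marker, with host CD8 cells defining complete dye loss. For each node type:

F = 100 × fully diluted donors / all donors

ΔF = mean F with antigen − mean F with the parental strain

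If ΔF is consistently positive across experiments, antigen is still stimulating cells somewhere in the animal. The planned experiment would then risk mistaking continued stimulation for antigen-independent memory.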